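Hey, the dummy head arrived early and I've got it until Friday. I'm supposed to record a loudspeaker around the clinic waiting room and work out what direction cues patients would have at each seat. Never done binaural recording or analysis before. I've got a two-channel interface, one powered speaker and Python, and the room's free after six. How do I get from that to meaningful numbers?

I'd record a sweep at each seat, turn it into a binaural impulse response, and compare the direct sound's direction cues with those including the room. Get one seat working end to end tonight, then prioritize recording, since analysis can wait until after Friday.

- Set up at 48 kHz with equal, fixed gains and direct monitoring off, and check whether the head needs phantom power. Play and record together using sounddevice.playrec.

- Make a reference with the speaker 1 m away, clear of walls, straight ahead and then 90 degrees to each side. Expect time and level differences near zero in front, and roughly 650 to 750 microseconds at the sides. This catches swapped or mismatched channels.

- Put the speaker where names get called, about 1.5 m high. Face the head as a patient would sit, with its ears about 1.2 m high. Log distance and speaker angle, and photograph each placement.

- Record three 10-second logarithmic sweeps from 100 Hz to 16 kHz, each followed by 3 seconds of silence. Set peaks near -12 dBFS at the nearest seat, and allow five minutes per seat.

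- Deconvolve using pyfar, aiming for a peak at least 40 dB above the noise. Never align or normalize the ears separately, because that erases the cues.

Analyze roughly the first 2.5 ms after arrival, then the whole response. Take the time difference from the cross-correlation peak within ±1 ms after low-pass filtering at 1.5 kHz, and coherence from that peak's normalized height. For level differences, use the left-to-right energy ratio in dB in octave bands from 500 Hz to 8 kHz.

Plot these on a floor plan. Good seats have direct cues matching the speaker's direction and retain higher coherence with the room included. Flag seats without line of sight, where a reflection may dominate.

If time runs short, choose near, far, corner and obstructed seats. Treat the results as a best case, since daytime chatter will degrade the cues.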